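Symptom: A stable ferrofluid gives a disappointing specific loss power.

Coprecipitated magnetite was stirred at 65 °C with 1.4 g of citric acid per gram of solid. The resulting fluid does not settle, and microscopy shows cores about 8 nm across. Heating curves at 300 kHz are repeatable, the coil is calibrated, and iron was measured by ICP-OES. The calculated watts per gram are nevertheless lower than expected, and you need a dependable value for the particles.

Replace the ICP-derived mass with the magnetic oxide mass measured in the finished fluid. Etching by warm citric acid often leaves around half the iron dissolved or in tiny fragments. ICP counts this material, although it contributes almost no heat.

1. Freeze a sealed aliquot of known volume at 250 K and measure its moment up to about 5 T.
2. Subtract the holder and water signals, then fit the linear high-field data. Take the zero-field intercept, m₀, because the 5 T reading includes paramagnetic iron.
3. Compute c = m₀/(σ × aliquot volume). For these cores, use σ ≈ 50 A·m²/kg. Bulk magnetization would inflate the answer.
4. Divide heating power, corrected for background and heat loss, by the grams of oxide given by c × heated volume.

To confirm the diagnosis, calculate F = 0.70c/(ICP iron concentration). A low F should come with a positive high-field slope, while the same particles without citrate should give about one. If your treated fluid also gives about one, the original normalization was adequate. Record F, σ and its uncertainty, and the field conditions for each batch.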